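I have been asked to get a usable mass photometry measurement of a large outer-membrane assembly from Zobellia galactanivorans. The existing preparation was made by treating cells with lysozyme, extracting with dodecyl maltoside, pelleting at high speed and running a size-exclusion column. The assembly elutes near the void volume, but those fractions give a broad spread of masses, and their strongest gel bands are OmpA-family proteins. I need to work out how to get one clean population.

Spreads like this can arise when lysozyme reaches the wall poorly in whole cells. Surviving peptidoglycan fragments apparently tie OmpA-family proteins into particles so large that my column cannot separate them from the assembly.

I will therefore extract with detergent first, clarify and pellet at high speed. I will resuspend that pellet in detergent buffer with 0.5 mg/mL lysozyme and 5 mM EDTA, incubate for 15 minutes at 37 °C, and pellet again, leaving freed proteins in the supernatant. The evidence is thin, so I will compare both orders on a split culture.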